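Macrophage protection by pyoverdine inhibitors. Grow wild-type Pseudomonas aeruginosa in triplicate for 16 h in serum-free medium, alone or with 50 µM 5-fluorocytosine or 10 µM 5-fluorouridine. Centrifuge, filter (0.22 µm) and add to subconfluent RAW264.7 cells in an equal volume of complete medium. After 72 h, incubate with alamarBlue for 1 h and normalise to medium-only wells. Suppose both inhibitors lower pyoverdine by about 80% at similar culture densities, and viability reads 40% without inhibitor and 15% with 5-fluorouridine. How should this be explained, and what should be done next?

The final number reflects everything that reaches the macrophages, so the inhibitor must be followed as well as the pyoverdine. Some 5-fluorouridine is taken up by the bacteria and leaves with the pellet, and some may be cleaved to 5-fluorouracil. Whatever remains in solution passes through a 0.22 µm filter, and mixing with complete medium only halves it, leaving up to 5 µM. Mammalian cells readily phosphorylate 5-fluorouridine, incorporate it into RNA and suffer impaired thymidylate synthesis. It inhibits dividing cells at roughly nanomolar to low submicromolar concentrations, so even a few percent of the starting dose could matter. Subconfluent RAW264.7 cells divide several times in 72 h, making both arrest and death count heavily against the medium-only wells.

The 5-fluorocytosine arm is not automatically safe. Mammalian cells lack cytosine deaminase, but Pseudomonas has it and converts the compound to 5-fluorouracil, which can escape into the medium. Release of a modest fraction of the possible 25 µM could suppress macrophage growth. Either inhibitor might also increase another harmful bacterial product, but that would require a substantial, unobserved change, whereas carryover needs only the drugs' known activity.

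The fall from 40% to 15% is therefore most likely fluoropyrimidine toxicity masking any benefit of lowering pyoverdine. It shows neither that pyoverdine is protective nor that it is harmless. The next step is to titrate each inhibitor directly on macrophages and to spike it into untreated spent medium after filtration. Because those controls miss bacterial conversion, a pyoverdine-deficient mutant should also be grown with and without each inhibitor, ideally with residual drug and 5-fluorouracil measured by LC-MS. Protection is best tested with 5-fluorocytosine, provided its treated mutant medium shows no added toxicity, and with a shorter exposure. Untreated mutant medium with and without purified pyoverdine would give a drug-free measure of how much protection is achievable.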